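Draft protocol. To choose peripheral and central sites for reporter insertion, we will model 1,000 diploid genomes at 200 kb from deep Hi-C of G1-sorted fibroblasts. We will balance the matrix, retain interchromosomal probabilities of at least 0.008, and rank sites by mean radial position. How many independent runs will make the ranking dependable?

Comments. Replicated chromosomes would ordinarily be a concern, but G1 sorting deals with them. My hesitation is the fixed minimum that evidence must reach before it is used. Such a rule removes the weak class wholesale, and every replicate inherits the omission. Microscopists who pick bright spots in living skin can likewise undercount one group of mast cells, which is dimmer for unknown reasons.

Your faint class is the rare contacts between chromosomes. They are so numerous that together they position the chromosomes, so your runs could agree closely on the wrong insertion sites. A cutoff of 0.008 is too high, and contacts found in only a few structures must stay.

1. Lower the interchromosomal cutoff to about 0.002, a value supported by idealized simulations.
2. Add contacts in stages from high to low probability, converging at each.
3. Start with, say, three runs. If radial profiles differ more between the last cutoffs than between runs, they still depend on the cutoff.
4. Check the ranking against lamin DamID or imaging before choosing sites.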